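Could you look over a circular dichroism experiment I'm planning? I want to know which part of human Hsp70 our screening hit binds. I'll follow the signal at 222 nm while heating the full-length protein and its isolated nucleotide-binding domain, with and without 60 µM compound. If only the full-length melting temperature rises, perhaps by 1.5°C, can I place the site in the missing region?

Most people would just compare each melt with vehicle, but in Hsp70 calorimetry the detergent CHAPS gives that same small, domain-dependent rise. Changing instruments doesn't make the pattern proof of a site. Results differ between labs, so melt both of your constructs with 60 µM CHAPS too, and subtract their vehicle values. If CHAPS copies your hit, keep the compound but leave its location open. Otherwise, the missing region remains a candidate. Either way, name a site only once you have a structure or saturable binding that depends on that region.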